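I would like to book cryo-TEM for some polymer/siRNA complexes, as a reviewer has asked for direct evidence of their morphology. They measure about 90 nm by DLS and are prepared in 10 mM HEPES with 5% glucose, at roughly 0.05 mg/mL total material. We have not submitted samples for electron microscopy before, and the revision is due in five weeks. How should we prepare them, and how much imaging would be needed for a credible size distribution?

Your main job is to raise the concentration, because 0.05 mg/mL will probably leave very few particles in each image. Aim for about 1 mg/mL, either by formulating at higher concentration with the same N/P ratio or by gentle centrifugal ultrafiltration. Both can cause aggregation, so confirm by DLS that the size is unchanged.

- Use 10 mM HEPES without glucose if the size holds, since 5% sugar reduces contrast.
- Bring 30 to 50 µL of fresh, unfrozen sample, plus buffer and polymer-only controls. Each grid takes 3 to 4 µL.
- If concentrating fails, ask for grids with an ultrathin continuous carbon film, which collects particles from dilute samples.

For the distribution, measure at least 200 to 300 particles, ideally across two or three independent preparations. That typically takes 30 to 60 images from several grid squares. Report a histogram and representative fields, and expect diameters below 90 nm, since DLS includes the hydration layer and favours larger particles.

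Book a screening session within two weeks and a full imaging day in week three, leaving time for a repeat. Negative staining works near your present concentration and is a useful fallback, although drying can distort the particles.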